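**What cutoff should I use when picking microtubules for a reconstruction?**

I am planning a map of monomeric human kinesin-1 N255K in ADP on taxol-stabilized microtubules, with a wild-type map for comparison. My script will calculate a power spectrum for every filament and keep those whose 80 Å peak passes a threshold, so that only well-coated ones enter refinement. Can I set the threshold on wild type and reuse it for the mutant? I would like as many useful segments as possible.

**Best answer**

Reusing that threshold could throw away much of your decorated mutant data. The peak responds to order as well as occupancy, and N255K gives a weaker one than wild type even though its summed segments look about as well coated. This is a visual match in a single mutant, with no occupancy figure behind it, so verify it in your own images. Variably positioned heads are the likely cause, with lattice damage or somewhat reduced binding possibly adding to it.

I would select like this:

1. Go through the micrographs and remove visibly disrupted microtubules, which do occur in N255K specimens. Don't remove an intact one for having a shaggy coat, since that is how this mutant looks in ADP.
2. Extract and align segments from the remainder, with no peak cutoff.
3. Do likewise for wild-type decorated and undecorated microtubules recorded under comparable conditions.
4. Make three sums containing equal numbers of segments. See where the mutant's density beyond the wall falls between the two controls, remembering that head movement can also reduce it.
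5. Run a co-sedimentation assay in your ADP buffer. You want motor in the pellet with microtubules and in the supernatant when they are omitted. That establishes binding in solution only, since the buffer becomes more concentrated as water evaporates from a grid.

Should the sum look nearly bare while the motor pellets properly, go back to freezing conditions. Informal experience suggests that a roughly 5- to 10-fold dilution into water before freezing helps, with ADP maintained at 2 mM.

Should it look close to wild type, drop the cutoff and refine from the intact filaments. Examine head and lattice disorder as you go, and set your sights on a map of modest resolution.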